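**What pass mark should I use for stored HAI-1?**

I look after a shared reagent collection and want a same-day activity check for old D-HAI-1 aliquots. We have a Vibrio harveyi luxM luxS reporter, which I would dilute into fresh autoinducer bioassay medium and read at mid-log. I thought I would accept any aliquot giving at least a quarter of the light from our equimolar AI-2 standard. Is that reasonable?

Light from this reporter depends on all the signals present together, because any receptor lacking its signal keeps pushing their shared pathway toward darkness. At mid-log, good HAI-1 alone yields around a thousandth of the AI-2 light, so your cutoff would reject it.

Instead, compare 0.1 µM AI-2 with and without 0.1 µM of each aliquot. Look for roughly doubled light after blank subtraction and division by optical density. Avoid borrowing overnight thresholds, which may include help from the cells' own CAI-1. Experience varies between labs, so validate with fresh HAI-1 at early and late readings.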